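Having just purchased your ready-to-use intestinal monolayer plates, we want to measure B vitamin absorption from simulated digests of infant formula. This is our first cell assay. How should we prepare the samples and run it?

Digest the formula, remove the enzymes, and measure vitamin transfer from the apical to the basolateral side, ideally by LC-MS/MS. Follow the plate's instructions for recovery and feeding first.

1. Use an infant digestion model, typically an hour at gastric pH 5.3 and an hour at intestinal pH 6.6. Include a blank with water replacing formula.
2. Chill, centrifuge at 10,000 g for 20 minutes, and pass the aqueous layer through a 3 kDa filter. A 10 kDa filtrate can leave Caco-2 monolayers alive but leaky, inflating apparent absorption. This varies between labs and may differ for milder infant digests, so check yours in step 3. Filtration removes protein-bound B12 and folate too, so check recovery. B12 needs a separate design with intrinsic factor.
3. Pilot fivefold, tenfold and twentyfold dilutions of sample and blank for two hours in HBSS containing calcium and magnesium, at about 300 mOsm/kg. Choose the strongest that preserves viability and roughly 80% of starting electrical resistance (TEER), relative to buffer-only wells.
4. Rinse off the vitamin-rich medium twice with warm HBSS, equilibrate for 30 minutes and read TEER.
5. Add sample at pH 6.5 above and HBSS at pH 7.4 below, typically 0.5 and 1.5 mL for 12-well inserts. Run triplicates alongside digest blank, buffer and vitamin standards.
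6. Incubate at 37°C, sampling below at 30, 60 and 120 minutes and replacing the volume.
7. Recheck TEER, confirm integrity with Lucifer yellow, and report percentage transported, corrected for sampling.

Work in dim light to protect riboflavin and folate. If native levels prove undetectable, spike with isotope-labelled vitamins.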